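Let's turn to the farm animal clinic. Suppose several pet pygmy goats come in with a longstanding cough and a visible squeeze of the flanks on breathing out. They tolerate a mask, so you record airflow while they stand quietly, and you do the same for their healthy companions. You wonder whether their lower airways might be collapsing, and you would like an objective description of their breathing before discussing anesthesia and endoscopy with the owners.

Most of you would pull up the flow-volume loop and hunt for a scoop. But think about what can happen in a dog with severe bronchial collapse. Nearly all the air leaves in a rush, and the remainder seeps out over something like three quarters of the expiration. How much room does that seepage get on a volume axis? It gets very little. At mid-volume the animal is still in the rush, so your scooping index looks healthy. If these goats do likewise, you will see it by putting time along the bottom of the graph.

Start with five to ten even breaths. Make sure zero really is zero, because drift adds up during slow exhalation. Let each expiration run until a sustained breath in, ignoring little flickers across the baseline.

Now rule a line across the flow trace at a quarter of peak expiratory flow. Start your clock when flow comes down through that line, and stop it when expiration ends. Divide by the whole expiratory time. That is the low-flow fraction, and a long tail makes it large.

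Then draw the volume still to come out against time. Take the area beneath it, divide by tidal volume times expiratory time, and multiply by a hundred. Steady flow draws a triangle, giving fifty percent. Early emptying looks more like an exponential decay and gives less.

For support, divide peak expiratory by peak inspiratory flow. You might expect obstruction to lower that, but the early rush tends to raise it.

Report each goat's medians, and revisit the traces if the indices disagree. Satisfy yourself that the tail repeats and is neither a leaking mask nor a rest between breaths. Keep the loop too, since bronchitis can scoop it.

Finally, the evidence is slim in dogs, and you cannot assume it transfers to goats. Compare with the healthy companions and check against blinded endoscopy. A tail does not prove collapse, and its absence does not exclude it.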